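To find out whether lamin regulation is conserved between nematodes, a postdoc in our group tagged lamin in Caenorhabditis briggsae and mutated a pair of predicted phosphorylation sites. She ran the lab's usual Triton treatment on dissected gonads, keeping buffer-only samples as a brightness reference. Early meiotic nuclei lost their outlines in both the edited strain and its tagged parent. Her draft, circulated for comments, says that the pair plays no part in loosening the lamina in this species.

The draft goes further than the assay allows. Lamin that is still phosphorylated at other positions may dissolve in detergent although it no longer moves properly from the envelope to the interior. Your buffer-only samples can reveal that failure, so give them a main panel.

Choose the equatorial optical section of each mitotic and transition-zone nucleus, avoiding projections, which put envelope signal over the center. Reimage if the interior is lost in background. Calculate (mean rim − background)/(mean interior − background), average by zone, and divide the transition-zone value by the mitotic one. Compare the strains with one such quotient per gonad.

Support for this approach comes from a handful of C. elegans mutants, so first confirm that your parent strain gives a quotient below 1. Use its spread to plan replication, and add a detergent-resistant control if you can establish one.

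Should the edited strain sit closer to 1, write that the pair contributes, probably with other sites. Should it match the parent, write "no detectable effect" and mutate larger combinations before ruling out a role.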